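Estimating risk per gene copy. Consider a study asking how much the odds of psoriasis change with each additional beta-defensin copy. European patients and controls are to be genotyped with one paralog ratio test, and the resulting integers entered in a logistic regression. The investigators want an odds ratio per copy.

These integers arise from a single primer pair and count only amplifiable copies. A primer-site variant hides a copy reproducibly, escaping both duplicates and confidence filters. One pseudogene-based assay undercalls about a tenth of Europeans. Because high counts are affected more often, the per-copy odds ratio can be distorted.

Type patients and controls by multiplex ligation-dependent probe amplification (MLPA), whose ten cluster probes recover the missing copy, and calibrate with known-copy DNAs. List unconfirmed results as, for example, "5 detected, 6 not excluded", and fit the regression to the MLPA counts.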